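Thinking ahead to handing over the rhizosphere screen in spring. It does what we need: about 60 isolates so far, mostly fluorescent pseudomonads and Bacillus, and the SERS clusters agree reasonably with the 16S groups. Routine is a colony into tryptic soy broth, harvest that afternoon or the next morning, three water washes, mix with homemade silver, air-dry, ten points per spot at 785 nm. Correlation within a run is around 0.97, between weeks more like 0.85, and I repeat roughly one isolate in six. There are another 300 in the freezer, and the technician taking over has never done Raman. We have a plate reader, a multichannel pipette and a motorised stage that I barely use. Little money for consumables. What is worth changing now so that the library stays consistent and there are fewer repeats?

Fix the harvest time first, because afternoon versus overnight growth probably explains much of the weekly drift.

- Grow precultures in deep-well plates, dilute 1:100 and harvest at 18 hours, checking that Bacillus isn't sporulating.
- Match densities with the plate reader, then mix and spot with the multichannel, keeping the wash-to-silver delay and drying time constant.
- Program the stage for about 25 points per spot and take the median.
- Pool several colloid batches, and compare each replacement with the old stock using adenine.
- Include silicon, a colloid blank and one reference isolate of each genus every run, with written pass limits.

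Before spring, have the technician run ten known isolates from your written protocol in two separate weeks. That tests the handover and shows whether the first 60 need remeasuring. If a pseudomonad still varies, compare harvest times for pigment bands, whatever the broth colour. Drying appears to release pyocyanin from washed, late exponential P. aeruginosa, though your species may differ.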